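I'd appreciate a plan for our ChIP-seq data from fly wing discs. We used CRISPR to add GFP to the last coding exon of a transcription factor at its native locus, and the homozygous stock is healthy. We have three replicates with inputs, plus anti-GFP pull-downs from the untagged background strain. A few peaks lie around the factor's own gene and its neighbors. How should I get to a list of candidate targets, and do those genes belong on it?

ChIP-seq coverage reflects both how much of a sequence the cells contain and how efficiently the antibody recovers it. When a tagged factor is supplied on a BAC or fosmid that the control lacks, the additional DNA maps back to its source and can crowd that interval with suspect peaks. Your tag sits in the native gene, so both strains have the same dosage of that gene and its neighbors. There is no interval to exclude, and a standard analysis is appropriate.

Align the reads, check library complexity and enrichment, and call peaks for each replicate against its input. Keep the reproducible calls, then remove those enriched in the untagged pull-down or overlapping the usual fly blacklist. Run motif discovery around the summits as a quality check, and assign peaks to genes using a distance rule chosen in advance.

Judge the peaks near the factor's gene by the same criteria as all the others. If they pass, include those genes as candidates. Showing that the factor actually regulates them will take expression data after you perturb it.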